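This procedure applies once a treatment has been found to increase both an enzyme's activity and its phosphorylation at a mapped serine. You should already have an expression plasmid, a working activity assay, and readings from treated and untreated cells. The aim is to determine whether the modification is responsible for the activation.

The readout is catalysis, so a substitution that kills the enzyme will also erase its response, falsely implicating phosphorylation.

1. At an untested serine, construct alanine and glutamine versions, because structural similarity is an unreliable guide. At PLD1 Ser-505, use glutamine, which removes the site but retains the basal activity that alanine reportedly abolishes.
2. Assay untreated cells at equal expression, since that lone precedent may not generalize.
3. Compute (mutant − vector)/(wild type − vector), using empty-vector cells to discount native enzyme.
4. Advance only a mutant scoring near one, because it must work normally before treatment.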